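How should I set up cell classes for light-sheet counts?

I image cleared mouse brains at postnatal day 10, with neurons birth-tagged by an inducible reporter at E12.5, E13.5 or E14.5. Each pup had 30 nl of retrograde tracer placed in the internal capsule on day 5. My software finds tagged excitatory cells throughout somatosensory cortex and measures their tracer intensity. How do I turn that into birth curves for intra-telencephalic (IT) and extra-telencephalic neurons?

Best answer: You need new pups with a positive IT label. Your small injection mainly reaches E13.5-born neurons and misses the E12.5 cohort, which is also non-callosal. Calling dark cells IT could flip your birth order, however completely you image them.

Saturate the corpus callosum itself with 0.5% fluorescent cholera toxin B on postnatal day 5, while IT neurons still have their transient callosal axons. Image the opposite hemisphere on day 10. For each layer and birth date, plot the tracer-positive share of tagged excitatory neurons as IT. Keep cells unlabeled by either route separate.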